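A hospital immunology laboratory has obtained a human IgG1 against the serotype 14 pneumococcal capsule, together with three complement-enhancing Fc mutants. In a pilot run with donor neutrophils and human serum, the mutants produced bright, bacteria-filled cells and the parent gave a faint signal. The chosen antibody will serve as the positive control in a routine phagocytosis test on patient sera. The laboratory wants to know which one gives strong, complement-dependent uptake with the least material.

The comparison will use human serum throughout. A second complement source is needed when the results will guide a mouse protection study, since a parent that is feeble in human serum may work well in mouse serum and leave the mutant with a much smaller lead. This reagent will only be used with human sera, so the standard screen measures the activity we need.

1. Confirm that the four antibodies bind the test strain equally, so that differences in uptake can be attributed to the Fc region.

2. Prepare twofold dilutions of each from 8 µg/mL, with 2.5% pooled human serum depleted of IgG and IgM as the complement source.

3. Include wells with no antibody and wells with an irrelevant IgG1. Also test every candidate in serum heated at 56°C for 30 minutes, which should eliminate complement-dependent uptake.

4. Opsonize fluorescent bacteria for 20 minutes at 37°C. Add human neutrophils at one cell per ten bacteria, shake for 30 minutes, and fix.

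5. Measure mean neutrophil fluorescence by flow cytometry and plot the raw values against antibody concentration. Use confocal microscopy to verify that the bacteria are inside the cells.

6. Choose an uptake level on the rising part of the mutant curves. Calculate each mutant's advantage as the parent concentration divided by the mutant concentration at that level. If the parent falls short even at 8 µg/mL, report the advantage as greater than 8 divided by the mutant concentration in µg/mL.

7. Retest the leading candidates in 5% normal human serum, which contains natural antibodies, as patient samples will. Include the same controls.

We will adopt the antibody that gives strong, heat-sensitive uptake at the lowest concentration and holds up in normal serum. A large advantage over the parent can be taken at face value for this purpose.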